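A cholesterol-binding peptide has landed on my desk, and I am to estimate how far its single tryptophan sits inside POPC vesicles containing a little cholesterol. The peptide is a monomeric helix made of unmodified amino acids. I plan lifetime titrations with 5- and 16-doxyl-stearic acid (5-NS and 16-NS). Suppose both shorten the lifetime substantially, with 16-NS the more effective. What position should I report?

Most people would compare the two quenching efficiencies and place the residue nearer the stronger quencher. That reasoning becomes unsafe for peptides carrying a cholesterol or tocopherol anchor, whose tryptophan can respond to 16-NS alone while remaining at least partly in water. My cholesterol is simply a membrane ingredient. The peptide has no anchor, and both probes would be quenching, so conventional analysis applies. I will fit the lifetime ratio τ0/τ against each probe's membrane concentration, calculate the depth as usual, and report a tryptophan in the hydrocarbon core, nearer the 16-doxyl position.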